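Ten micrometers is about as thick as a fixed liver slice can be if the enzyme MboI is to cut its DNA well for chromosome mapping. Thicker slices digest poorly, possibly because the enzyme diffuses badly through them. In general, a weak reaction may reflect the route to the target.

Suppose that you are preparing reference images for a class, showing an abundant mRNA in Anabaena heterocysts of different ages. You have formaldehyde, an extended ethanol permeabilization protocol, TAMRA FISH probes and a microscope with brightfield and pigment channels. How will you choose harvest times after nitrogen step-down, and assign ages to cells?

**Match the parts.** Your reagent also has an obstacle to cross, and anything beyond its reach goes uncounted.

| Part | Liver slice | Filament |
|---|---|---|
| Agent | Enzyme | Probe |
| Suspected obstacle | Crosslinked tissue | New heterocyst envelope |
| False reading | Enzyme is inactive | Mature cells lack mRNA |

**Learn the difference.** A slice must be cut thinner, whereas heterocysts regain signal in culture. They label until about 20 hours, fail at 24 and label once more at 48, probably because aging makes the envelope permeable.

**Apply it.**
- Harvest at 8–20, 24 and 48 hours, even if the middle sample shows nothing. Timing may vary with strain.
- Don't caption late positives as proheterocysts by default. Reduced pigment together with a thick envelope marks a mature cell.
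- State what fraction of mature cells label, since they may be an aging subset.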